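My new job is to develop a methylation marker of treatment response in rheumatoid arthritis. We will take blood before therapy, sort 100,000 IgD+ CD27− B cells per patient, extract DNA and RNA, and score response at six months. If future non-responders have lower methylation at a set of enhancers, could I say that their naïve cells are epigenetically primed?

Each value will be a pooled measurement of cells that merely look alike. If hidden membership tracks the outcome, proportions can masquerade as reprogramming. Memory B cells have lost methylation at many sites, so a surplus in non-responders could produce exactly this pattern. The marker might still predict, but my explanation would be wrong.

I can't assume either purity or contamination, because the evidence points both ways. This gate can be nearly a third memory when drawn on sequencing-based protein data, while fluorescence-sorted cells seem mostly unmutated.

Looking at IgD and CD27 again would settle nothing. I will sequence receptors from each patient's RNA, record isotype and mutation load, and remember that a couple of mutations need not mean memory. If memory content differs by outcome, I will test whether the methylation signal survives adjustment for it. Extra CD20, CD21 and CD24 gates can wait for proof of contamination, since they lose cells and may leave the bias behind.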